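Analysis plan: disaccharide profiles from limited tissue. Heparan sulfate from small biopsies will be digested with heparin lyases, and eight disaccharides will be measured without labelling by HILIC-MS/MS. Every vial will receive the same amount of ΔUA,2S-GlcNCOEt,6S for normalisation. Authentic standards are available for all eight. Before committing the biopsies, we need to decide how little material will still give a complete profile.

We will assess ΔUA,2S-GlcNAc,6S first, because it most resembles the internal standard. Background from that constant spike persists as samples shrink, so this analyte may need roughly tenfold more material than the others, even the fragile trisulfated disaccharide. Evidence for that figure is limited. We will therefore inject replicate blanks containing only internal standard and set each quantification limit at 10s/slope, using the standard deviation, s, of the blank analyte-to-standard area ratios and the calibration slope. Low standards will confirm these limits. If the blanks are clean, we will investigate sulfate loss and ionisation.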